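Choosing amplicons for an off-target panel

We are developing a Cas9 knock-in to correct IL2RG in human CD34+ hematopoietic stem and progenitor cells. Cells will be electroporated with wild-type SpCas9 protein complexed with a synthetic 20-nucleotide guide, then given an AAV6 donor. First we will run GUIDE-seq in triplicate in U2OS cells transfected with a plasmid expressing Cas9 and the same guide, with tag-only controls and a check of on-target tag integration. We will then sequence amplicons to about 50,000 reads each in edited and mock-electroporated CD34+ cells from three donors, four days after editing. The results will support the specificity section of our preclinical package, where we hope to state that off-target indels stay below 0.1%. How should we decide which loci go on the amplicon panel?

Your 0.1% statement will only cover the loci you sequence, so the costly mistake is leaving a real site off the panel. The question is whether GUIDE-seq alone can be trusted to nominate them all.

The U2OS experiment has a good deal in its favour. Plasmid expression exposes the genome to Cas9 for longer than a pulse of protein does, so I would expect it to reveal the strong sites, along with some that are never measurably cut in CD34+ cells. Those extras only cost you amplicons. Your tag-only controls address spontaneous breaks, and the on-target integration check rules out a short list caused by outright failure of tagging.

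Neither control establishes sensitivity at weak sites, however. GUIDE-seq needs a break to capture a tag and that molecule to reach the library, which becomes unreliable for events around the frequency you want to exclude. Triplicates reduce chance losses, but they share the same chromatin, repair preferences and genome. Longer exposure may compensate, although it need not do so at every locus. A site that is poorly accessible in U2OS could be open in progenitors receiving a concentrated dose of Cas9. Sequencing other loci to 50,000 reads would tell you nothing about it.

Sequence-based prediction is useful here because it does not depend on tag capture or cell type. It produces many false candidates and can miss unusual sites, so it complements the experiment. Requiring a locus to appear on both lists would throw that benefit away.

I would therefore use the union of the two lists. Alongside the on-target locus, include every guide-related GUIDE-seq site above the tag-only background, even if seen in just one replicate, and the predicted sites whether or not GUIDE-seq found them. A reasonable search covers up to three mismatches, or a single bulge with up to two, at NGG and NAG PAMs. I am confident this is the more defensible panel, though I cannot say whether your guide will have a real site found only by prediction. Word the final claim as applying to the tested loci where mock background and genome input allow 0.1% to be resolved.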